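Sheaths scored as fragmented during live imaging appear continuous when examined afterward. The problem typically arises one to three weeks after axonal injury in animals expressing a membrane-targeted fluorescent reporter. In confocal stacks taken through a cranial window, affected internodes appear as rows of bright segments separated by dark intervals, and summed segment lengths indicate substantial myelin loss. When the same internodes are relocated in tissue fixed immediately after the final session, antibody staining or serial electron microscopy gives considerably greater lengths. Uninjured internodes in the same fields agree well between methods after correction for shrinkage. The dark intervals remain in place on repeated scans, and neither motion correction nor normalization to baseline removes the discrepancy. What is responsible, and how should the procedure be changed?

Most likely, confocal imaging is missing thin, dim membrane that joins the bright segments after axon loss. Summing segments then counts dim myelin as lost. Repeat scans and baseline normalization cannot correct this, because only affected sheaths dim.

Use two-photon imaging throughout (920 nm for EGFP), setting power, averaging and threshold on injured sheaths so faint bridges exceed background. Trace each baseline path, subtracting only shortened ends and signal-free gaps over about 1.5 µm, and score patchiness separately. Rescan gaps with finer, wider z sampling, which also catches displaced sheaths. Confocal reflectance across a gap supports continuity, although its absence is inconclusive.

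The improvement is uncertain and two-photon may also miss membrane, so compare both modes in one session. Validate blind against correlated staining or electron microscopy, which also shows whether the myelin remains compact. Treat confocal lengths as lower bounds, and reclassify existing scores as reporter discontinuity.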